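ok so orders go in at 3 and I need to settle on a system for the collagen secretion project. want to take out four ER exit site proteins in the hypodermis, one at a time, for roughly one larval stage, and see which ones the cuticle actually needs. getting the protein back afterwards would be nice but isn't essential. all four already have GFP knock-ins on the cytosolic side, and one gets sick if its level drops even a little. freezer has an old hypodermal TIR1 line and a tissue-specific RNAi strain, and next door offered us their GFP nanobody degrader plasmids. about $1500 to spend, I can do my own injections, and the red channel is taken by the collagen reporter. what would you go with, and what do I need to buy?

Go with AID2, meaning TIR1(F79G) plus 5-Ph-IAA. It acts within hours and has little basal degradation, which protects your sensitive protein, though recovery after washout can be slow. Your old TIR1 is probably leaky, RNAi is too slow for one stage, and the nanobody alone lacks timing control.

Order these today (prices are rough):

- Get 5-Ph-IAA, about 10 mg ($100 to $250).
- Buy Cas9 and tracrRNA ($350 to $450).
- Order one crRNA cutting near an end of GFP and one repair oligo inserting the 44-residue AID* in frame, with 35-base arms and the cut site disrupted ($250). These cover all four genes if their GFP sequences match, so check first.
- Request a hypodermal TIR1(F79G) strain from the CGC, avoiding red markers such as mRuby. If none fits and your old line isn't red, order a crRNA and oligo to make F79G yourself ($200). If it is red, disable the fluorophore too ($200).
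- Add genotyping primers ($50).

Allow six to eight weeks. Tag the sensitive gene first and check its health with TIR1 but no ligand. Start at 5 µM 5-Ph-IAA around the preceding molt, so depletion precedes that stage's collagen secretion, and confirm GFP loss.

If one protein won't tolerate the tag, fall back on timed hypodermal RNAi, which also makes a useful pilot while you inject.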